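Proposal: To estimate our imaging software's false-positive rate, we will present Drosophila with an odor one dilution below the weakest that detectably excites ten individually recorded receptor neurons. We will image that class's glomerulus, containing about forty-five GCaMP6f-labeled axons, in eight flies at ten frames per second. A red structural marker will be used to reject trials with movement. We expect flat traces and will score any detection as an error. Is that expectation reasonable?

Review: Motion artifacts would ordinarily be my first objection, but the structural channel addresses them. The weakness is that a sparse sample supplies the ground truth for a much broader one. Combining many noisy units can expose a common shift that a handful cannot establish.

Here, roughly one added spike per neuron could escape the electrodes yet register across forty-five terminals. You would count true responses as errors, overstate the false-positive rate, and perhaps tune the software to ignore real signals.

With clear spiking only one step higher, I would predict a small calcium response despite the electrode null. Such responses probably reflect pooling, though evidence from a single odor-receptor pair cannot guarantee yours. Estimate false positives from solvent trials instead. Treat the weak dilution as an unknown: measure the glomerulus as one region, average repeats within flies, and test for an excess over solvent that grows with concentration. Nor should the software label treatment effects as changes in receptor sensitivity without matching spike dose-response curves, since terminal calcium does not always follow firing.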